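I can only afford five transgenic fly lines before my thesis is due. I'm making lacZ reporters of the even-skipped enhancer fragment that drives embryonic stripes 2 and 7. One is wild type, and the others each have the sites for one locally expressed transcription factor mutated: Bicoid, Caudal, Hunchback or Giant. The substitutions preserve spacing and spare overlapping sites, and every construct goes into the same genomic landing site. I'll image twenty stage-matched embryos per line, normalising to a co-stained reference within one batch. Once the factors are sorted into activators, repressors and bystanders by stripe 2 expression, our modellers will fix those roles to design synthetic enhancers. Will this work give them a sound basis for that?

With a shared landing site, preserved spacing and overlapping sites spared, differences between our lines should reflect the intended mutations. Twenty stage-matched embryos with a common reference should also resolve substantial changes in stripe level or position, so neither construct design nor measurement noise worries me much. Weak sites might escape mutation, but that would mainly soften an effect.

The harder step is turning each phenotype into a fixed role. Removing one factor's sites reveals its role cleanly if it acts on transcription independently of the others. If one factor works by restraining another, the same result means something different, and we have candidates for that here.

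Hunchback is abundant where stripe 2 forms and is traditionally called an activator there. Yet it represses stripe 7, which this same fragment drives, and it sets borders for other eve stripes by repression. Something may therefore be preventing it from repressing in stripe 2. Caudal, whose gradient reaches that region, could do so. In that case, removing Caudal sites would unleash Hunchback and weaken the stripe, so we would label Caudal an activator. Removing Hunchback sites would change little, since its repression was already neutralised, and we would label it a bystander. Both measurements would be right, yet a synthetic enhancer carrying Hunchback sites without Caudal sites could be unexpectedly silent.

Single mutants cannot distinguish that arrangement from ordinary activation, but a double mutant can. If Caudal simply activates, the stripe should stay weak when Hunchback sites are also removed. If it counteracts Hunchback, the stripe should return.

As designed, then, the work would not justify fixed roles, and I think the risk of misclassification is substantial, though this particular interaction needs testing. We should replace the Giant line, whose repression at the anterior border is well established, with a Caudal and Hunchback double mutant. That keeps us at five lines and tells the modellers whether they need an interaction term.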